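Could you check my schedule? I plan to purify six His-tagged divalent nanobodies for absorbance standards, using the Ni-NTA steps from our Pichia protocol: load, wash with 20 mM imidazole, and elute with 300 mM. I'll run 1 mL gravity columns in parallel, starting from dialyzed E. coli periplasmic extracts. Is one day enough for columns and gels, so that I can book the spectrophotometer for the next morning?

Whenever a gel vouches for a sample destined for optical work, I ask what else could be attached to the protein. Anything riding on the product can outlast the washes without making a band.

That requires a source, though. For users of your protocol, the source is methanol-induced Pichia culture, whose yellow pigment clings to secreted nanobodies through imidazole and high salt. Those preparations need 20 column volumes of 1% LDAO detergent on the column, then 30 without it, and Triton X-100 is no substitute.

Your protocol comes from Pichia work, but your protein comes from E. coli and never meets the yeast medium. There is no Pichia pigment to remove, so allow no time for it. Run the columns and gels in one day as planned, and book the following morning.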